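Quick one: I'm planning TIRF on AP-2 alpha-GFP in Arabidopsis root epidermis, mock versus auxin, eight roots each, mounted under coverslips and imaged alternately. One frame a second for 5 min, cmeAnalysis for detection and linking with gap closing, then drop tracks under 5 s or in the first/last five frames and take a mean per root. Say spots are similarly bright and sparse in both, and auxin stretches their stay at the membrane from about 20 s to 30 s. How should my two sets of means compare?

The step that catches my eye is the automatic linking, because a missed spot can split one event in two and a bad link can join neighbours. To spoil your comparison, those errors would have to be frequent enough to set the track lengths themselves, or differ substantially between treatments. Your spots are similarly bright, so detection should be comparable, and they are sparse, so false joins should be rare. Gap closing bridges brief dropouts, and with 20 to 30 frames per event, losing a faint frame at either end costs little. I'd be comfortable leaving the tracking to cmeAnalysis with the same settings throughout.

Your auxin means should sit clearly above the mock means, at roughly 30 s against 20 s, or close to 1.5-fold. The filters may trim that ratio a little by dropping the shortest and some of the longest tracks, but both lifetimes are well above 5 s and far below 300 s. Compare the eight root means in each group, and go ahead as planned.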